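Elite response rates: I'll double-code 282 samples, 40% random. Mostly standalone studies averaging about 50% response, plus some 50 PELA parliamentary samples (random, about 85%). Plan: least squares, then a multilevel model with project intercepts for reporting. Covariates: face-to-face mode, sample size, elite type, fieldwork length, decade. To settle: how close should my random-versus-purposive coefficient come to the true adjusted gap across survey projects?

Ordinary least squares was built for independent observations, and these samples only partly qualify. About 113 are random, and some 50 of those share PELA's organisation and access to parliaments. If the other random samples average 50%, PELA lifts the random group's mean to about 65%. That roughly 15-point shift could hide a real penalty in the pooled fit, although mode and elite type may absorb some of it.

The reported model, however, has project intercepts. It relies on repeated samples being grouped correctly and on enough independent projects using each method. With all PELA samples under one identifier, their shared success is largely assigned to that intercept. If between-project variance is half the total, the 50 samples carry the weight of only about two standalone studies. Against roughly 63 other random samples, that leaves a pull of about one point. Reproducing the pooled distortion would require between-project variance near zero, which is implausible for such varied elite surveys.

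The many single-sample projects raise a second concern, because they cannot separate project variance from residual variance. That separation will rest largely on PELA. The standalone studies still inform the total variance and the sampling-method contrast, however, so a moderately wrong split would barely move the coefficient.

The multilevel coefficient should therefore land close to the true adjusted gap across projects, within ordinary sampling error. Assuming a residual spread of 20 to 25 points, a rough standard error is three to four points, giving a 95% interval of about six to eight points either side. The plan stands with random project intercepts, and a refit without PELA should agree closely, even if least squares gives a noticeably more positive coefficient.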